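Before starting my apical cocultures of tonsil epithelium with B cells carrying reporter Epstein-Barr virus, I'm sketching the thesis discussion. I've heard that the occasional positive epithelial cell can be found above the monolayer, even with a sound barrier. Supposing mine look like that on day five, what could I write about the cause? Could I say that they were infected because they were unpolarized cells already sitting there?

That sentence would claim more than a final image shows. I can state position firmly, provided that XZ and YZ views put CD45-negative positives above the ZO-1 belt with monolayer cells underneath. Their history is another matter. Airway cultures stay sealed while expelling cells infected with rhinovirus or measles virus, though I can't assume that mine do likewise.

A fair draft would be: "Overlying positives are probably unpolarized and may have been present before exposure, but infection within the sheet followed by expulsion is also possible."

To go further, I need unexposed inserts, earlier fixations and apical washes. Comparable numbers of overlying cells without exposure would fit a resident population, without ruling out rare expulsion. Positives on top from their first appearance would favor an artifact, unless they were ejected before the reporter showed. A shift over time from the sheet to the surface or wash would favor true entry.

I'll add those three checks now, tabulate integrated and overlying positives separately, and write that the results favor whichever account they fit.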